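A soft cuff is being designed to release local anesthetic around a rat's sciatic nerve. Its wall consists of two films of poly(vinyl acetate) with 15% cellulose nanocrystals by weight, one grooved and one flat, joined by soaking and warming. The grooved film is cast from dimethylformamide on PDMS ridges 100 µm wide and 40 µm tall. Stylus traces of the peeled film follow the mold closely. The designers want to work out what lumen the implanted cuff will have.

Heat-press the dried film before it leaves its mold, and narrow the channels to about 50 µm. Both choices follow from tracing the lumen through its history.

Casting fixes the dry depth, d, which is all the stylus records. Soaking and bonding then soften and deform the walls, leaving a height h = fd. For film that is simply cast and peeled, f is about a quarter to a half, so 40 µm becomes 10–20 µm. Swelling cannot be relied on to restore it. Pressing lowers d somewhat but preserves the shape through bonding, possibly by densifying the film. It must follow casting, because embossing a flat sheet barely leaves a groove.

In tissue, the wet modulus is only about 5 MPa. A wider roof bends more easily, so adhesion can pin it to the floor. A 100 µm span can therefore close even after pressing. Support for 50 µm comes from few animals, and the limit shifts with depth, cover thickness and wet stiffness, so check your own cuff.

The procedure is as follows.

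1. Cast on the narrower ridges and vacuum-dry at 60 °C for a week.
2. Press film and mold between PTFE sheets at 90 °C for an hour. No pressure is established, so find the lowest at which test pieces survive bonding.
3. Cool and demold. Soften brittle film with water droplets, then vacuum-dry it at 60 °C for 30 minutes.
4. Press the cover on its flat casting slab too.
5. Soak both overnight in deionized water at 20 °C, align, and bond at 50 °C for 15 minutes.
6. Section a bonded spare to obtain h. Estimate the pressure drop as ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], with viscosity μ, length L, flow rate Q and width w.
7. Push air through each submerged cuff, accepting it only if bubbles come solely from the outlets.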